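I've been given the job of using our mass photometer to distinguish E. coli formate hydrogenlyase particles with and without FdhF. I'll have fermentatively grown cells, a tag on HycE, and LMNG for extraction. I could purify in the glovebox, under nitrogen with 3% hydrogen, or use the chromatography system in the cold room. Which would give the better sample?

The instrument will weigh only what is still assembled when it arrives. Any isolation gives the least stable associations a chance to break, and the product doesn't reveal what it once carried. I remember that separating ribosomal subunits with EDTA releases the protein RPS10, so that a bona fide component looks like an outsider. FdhF is my equivalent. Losing it would enrich the lighter particles, and I might call those the normal form.

I'd instinctively choose the glovebox for a metalloenzyme, but protecting cofactors needn't protect contacts. This complex emerges from purification under hydrogen with high activity and almost no FdhF. Purified in air, it has a damaged nickel-iron site but keeps some FdhF. Reduction of HycF might explain the difference, though that hasn't been shown.

I'll choose the cold room and stay in air from lysis onward. I'll take the earlier gel-filtration species, since the later lacks membrane subunits, and verify co-eluting FdhF by mass spectrometry. Retention at the photometer's low concentrations is a separate unknown, so I'll dilute just before measuring, look for populations about 80 kDa apart, and check whether the heavier one dwindles with time.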